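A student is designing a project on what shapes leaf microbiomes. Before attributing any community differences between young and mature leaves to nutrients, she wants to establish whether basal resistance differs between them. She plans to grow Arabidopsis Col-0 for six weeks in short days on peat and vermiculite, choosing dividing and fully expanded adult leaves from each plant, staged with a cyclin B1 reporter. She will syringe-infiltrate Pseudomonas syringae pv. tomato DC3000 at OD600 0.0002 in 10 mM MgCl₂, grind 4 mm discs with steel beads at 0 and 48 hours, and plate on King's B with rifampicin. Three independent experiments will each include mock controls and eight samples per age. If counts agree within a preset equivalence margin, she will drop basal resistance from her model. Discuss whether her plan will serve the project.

Her decision rests on a null result, so I am asking whether the two leaf ages could give equal counts while differing in basal resistance.

Young leaves have tighter air spaces and more cells per disc, so they may take up a different dose. The time-zero counts should reveal that. They also keep expanding, which dilutes bacteria per unit area, but I would roughly expect twofold or less over two days, against growth of several logs. Saturation seems unlikely to erase a difference, because the inoculum is low and 48 hours is fairly early. Using adult leaves from the same plants avoids confusing leaf age with plant age.

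The strain troubles me more. DC3000 is virulent on Col-0 because its type III effectors and coronatine suppress basal defences. Its growth reflects whatever resistance remains after that suppression. If one age mounts a stronger response and the pathogen disables both, the counts could converge. Most leaf commensals lack that equipment and would still experience the difference. Mock controls and an equivalence margin cannot recover a contrast that the test organism has removed. Infiltration also bypasses stomata, although that simply limits the claim to resistance inside the leaf.

I also cannot assume that the two ages offer the same food and water, since nutrient differences are her own hypothesis. A richer but better defended leaf could support the same count as a poorer, weakly defended one. She could then discard immunity and credit its effects to nutrients.

I am fairly confident that the plan risks a false equivalence, so I would make two changes. She should add a secretion-deficient hrcC mutant of DC3000, which basal immunity strongly restrains. She should also test both ages in a line impaired in pattern recognition, such as bak1-5 bkk1 cerk1, so that the gain in growth over Col-0 estimates the immune contribution at each age. Only if those gains are clear and equivalent would I set aside basal resistance inside the leaf.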